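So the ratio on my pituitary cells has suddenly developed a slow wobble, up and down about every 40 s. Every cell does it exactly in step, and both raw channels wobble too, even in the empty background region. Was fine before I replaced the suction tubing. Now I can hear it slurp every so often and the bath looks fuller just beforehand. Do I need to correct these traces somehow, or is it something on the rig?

It's the rig, almost certainly the bath level rising and falling. The new suction line lets the chamber fill until the meniscus reaches the outlet, then gulps and loses contact. That changes the background and can shift the focus, which explains why the empty region wobbles too. To confirm it, mark the slurps during a recording, then stop both inflow and suction for two minutes. The wobble should vanish.

Most likely the outlet tip moved when you changed the tubing. Clamp it at the bath height you want, with a bevelled opening skimming the surface, so that it continuously draws air and liquid together. You want a steady hiss. If it still gulps, the new tubing may have a different bore or a sagging loop that collects liquid, so match the old size, shorten it and run it downhill to the trap. After that, check for a leaking connector or kink weakening the suction. If you use a peristaltic pump for removal, set it faster than the inflow.

Should the meniscus keep sticking, clean or replace the tip, or put a thin strip of filter paper between the bath and the outlet as a wick. Sucking from a separate side well is the most dependable fallback. Before using more cells, run buffer for ten minutes and check that the background stays flat in both channels.

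For the existing recordings, subtract a nearby cell-free region from each channel frame by frame, then recalculate the ratio. If the baseline flattens, large responses should be usable, although drug delivery may have varied with bath volume. Any remaining wobble is probably focus movement, which subtraction won't fix. I wouldn't filter it out, because pituitary cells can have real oscillations on that timescale, so repeat any runs where oscillations or small responses are the result you need.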